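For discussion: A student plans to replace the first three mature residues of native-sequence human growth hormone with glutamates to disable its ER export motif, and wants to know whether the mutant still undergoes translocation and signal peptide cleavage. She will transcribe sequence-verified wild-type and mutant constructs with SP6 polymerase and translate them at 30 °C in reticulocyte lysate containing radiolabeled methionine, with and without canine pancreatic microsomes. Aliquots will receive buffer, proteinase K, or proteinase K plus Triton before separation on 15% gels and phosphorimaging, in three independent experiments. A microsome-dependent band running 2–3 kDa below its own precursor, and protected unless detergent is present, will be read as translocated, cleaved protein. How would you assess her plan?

Three glutamates could do more than disable an export motif, so I will start with them. Added negative charge can reduce SDS binding and slow migration, which might make cleaved mutant resemble uncleaved wild type. However, she compares each product with its own precursor, and both carry the substitution. Removing the 26-residue signal peptide should still give a shift of roughly 2–3 kDa, resolvable on a 15% gel. The glutamates might also impair translocon engagement or cleavage, but that is the question she is asking, and the key residues just before the cleavage site remain intact.

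Microsomes can add glycans as well as remove signal peptides, and one glycan could cancel the expected shift. Native pituitary growth hormone has no N-glycosylation sequon, though, and these substitutions cannot create one. Cleavage removes the initiator methionine, but the mature chain keeps three methionines and will remain visible. The abundant globin in the lysate can distort the bottom of the gel, yet it should run below a product of about 22 kDa.

Could folded growth hormone resist proteinase K without entering a vesicle? The digests without microsomes and with Triton would reveal that. Could initiation at an internal methionine mimic cleavage? That product should also appear without microsomes and, lacking a signal peptide, would be unprotected. Leaky or inactive microsomes would show up as a failure of the wild type. Finally, loss of the export motif should not itself affect protection, because the assay requires only entry into the lumen.

I would go ahead as planned. The plausible artifacts either do not apply to this protein or are exposed by her existing controls, and I am fairly confident that a smaller, microsome-dependent band protected only without detergent carries little risk of being anything other than translocated, cleaved hormone.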